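Why might a real difference escape a careful assay?

Fungal variants with improved enzyme secretion can resemble their parent as young germlings. Sorting after about three days of induction can reveal them, probably because protein processing only becomes a bottleneck once output is high.

Zebrafish larvae with steroid-weakened muscle can look undamaged at rest. An hour of warmth, which stimulates swimming, makes fibres detach, probably through strain. In each case, the easy measurement asks too little of the system.

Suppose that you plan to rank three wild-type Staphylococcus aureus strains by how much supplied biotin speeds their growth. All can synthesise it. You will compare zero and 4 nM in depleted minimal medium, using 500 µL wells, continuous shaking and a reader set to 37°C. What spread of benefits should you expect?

Cells at their optimum correspond to the germlings and idle larvae, with biotin synthesis as the untaxed process. All three benefits could be near zero, leaving you ranking noise. The useful challenge here is cooling: biotin that does nothing at 37°C can shorten doubling time by about a third at 30°C. Results differ among labs, so confirm this for each strain.

1. Wash each inoculum and dilute to OD600 0.0001.
2. Run both biotin levels at 30°C for about 40 hours, and at 37°C for comparison.
3. Calculate doubling times from the exponential phases, and rank the benefits separately at each temperature.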